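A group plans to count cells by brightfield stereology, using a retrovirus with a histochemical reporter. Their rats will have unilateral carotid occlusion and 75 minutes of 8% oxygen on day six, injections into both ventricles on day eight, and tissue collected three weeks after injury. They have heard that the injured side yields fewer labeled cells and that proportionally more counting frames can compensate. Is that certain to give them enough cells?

The lower yield is dependable on this schedule, and it appears within 48 hours of injection. Extra frames are the right thing to try first, though their success depends on how much comparable tissue is available.

Suppose a contralateral frame contains m labeled cells on average. An injured-side frame contains Rm, where R is the injured-to-contralateral count ratio for equal sampling. Then k contralateral frames yield km cells, and j injured frames yield jRm. Equal expected yields require j = k/R.

Nothing in that algebra depends on why the cells are missing. It does assume that the added frames are as rich as the first ones, and a very low R could demand more frames than the region holds. Extra frames also leave the underlying population unchanged, so each fate's count ratio per matched area remains R × (injured fraction / contralateral fraction).

The group should measure R in a few pups at 48 hours and at the endpoint, with hypoxia-only shams as a baseline check. They should then try k/R frames using the endpoint value, and adopt that design if it meets their cell target.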